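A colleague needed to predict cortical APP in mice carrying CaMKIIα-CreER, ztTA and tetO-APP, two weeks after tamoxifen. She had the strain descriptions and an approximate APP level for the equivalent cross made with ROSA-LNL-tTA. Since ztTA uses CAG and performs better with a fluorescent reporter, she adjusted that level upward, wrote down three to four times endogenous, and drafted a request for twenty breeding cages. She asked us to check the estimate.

The estimate should be about one times endogenous, meaning no added APP, until a blot shows otherwise. Her adjustment assumes that both converters work in this cross and differ only in strength. But Cre must excise the stop cassette, tTA must be made, and tTA must activate the responder. Failure anywhere can abolish expression. With neuronal CreER and tetO-APP, ztTA can yield nothing detectable, whatever it does with a reporter. She should start with ROSA-LNL-tTA, from which she can expect two to three times endogenous despite its weaker promoter.

The cage request should wait for a pilot.

1. Breed about four mice each as nontransgenic, responder only, converter plus responder, untreated heterozygous triples and treated heterozygous triples.
2. Induce at about eight weeks with 180 mg/kg tamoxifen intraperitoneally on five consecutive days. Check tolerability first, since this regimen can kill roughly a tenth of young mice and half of year-old ones. Harvest two weeks later.
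3. Probe with human-specific 6E10, including a known positive lysate so that an empty lane can be interpreted.
4. Measure total APP with Y188, using standards from 0.5 to 4 times endogenous. Fold expression is each APP/GAPDH ratio divided by the nontransgenic mean ratio.
5. Assess leak in the untreated triples, since a Cre reporter may leak where APP does not.
6. If APP is missing, examine stop-cassette excision and tTA transcripts, or change converters.

She should also check that the level suits her aim. Two- to threefold may serve circuit work, whereas plaques within a year usually take five- to tenfold.

The case against ztTA is limited to one laboratory, responder and regimen. The cause is unknown and could be colony-specific, and constitutive Cre or another responder might change the ranking. Adding her ztTA mice to the pilot would show how her own stock behaves.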